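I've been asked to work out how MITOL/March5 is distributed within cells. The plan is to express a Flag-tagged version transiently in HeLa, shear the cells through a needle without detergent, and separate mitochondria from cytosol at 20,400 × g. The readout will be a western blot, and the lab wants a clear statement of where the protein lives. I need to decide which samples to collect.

The natural first move is to blot the pellet and pour off the rest, trusting four transmembrane segments to bring everything down. That would discard a good deal of my protein. Transiently expressed MITOL from needle-sheared HeLa cells turns up substantially in this supernatant, although it looks mitochondrial under the microscope. Putting NMS-873 in the buffer to inhibit p97 doesn't eliminate the band.

So after the ten-minute spin I'll save both fractions, resuspend the pellet to the supernatant's volume, and load equal volumes. I'll probe for Flag, Tom20 and LDH to see how MITOL divides relative to mitochondria and cytosol.

I also mustn't read the fraction's name as an address. The band might be protein dislodged by shearing, protein on light membranes, or a real soluble pool, and this blot can't separate those possibilities. I therefore need coverslips from the same transfection, fixed intact and stained for Flag and Tom20. My report will give the measured split, and any claim of cytosolic MITOL will require support from those coverslips.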